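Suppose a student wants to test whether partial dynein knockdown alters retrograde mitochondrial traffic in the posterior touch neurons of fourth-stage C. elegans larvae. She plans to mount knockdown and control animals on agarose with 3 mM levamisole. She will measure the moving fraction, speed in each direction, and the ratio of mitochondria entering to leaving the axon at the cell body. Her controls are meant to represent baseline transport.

The moving fraction in these neurons is roughly twice as high with 3 mM levamisole as with drug-free membrane restraint, even when the device is unchanged.

**1. Would her controls provide a baseline?**

No. They would show transport altered by the drug. Her preparation also gives a lower mean anterograde speed, more likely through levamisole itself than through the mounting.

**2. Would an ordinary entry-to-exit ratio show that the preparation is harmless?**

No. About two mitochondria normally enter the axon for each one leaving under either method. Levamisole is reasonable for that measure in controls, but the ratio holds steady while the moving fraction doubles.

**3. How should she collect the data?**

She should use a flexible polydimethylsiloxane membrane at one pressure, such as 14 psi, and report that pressure, since squeezing might itself dampen movement. Both groups need the same axonal region and movement threshold, jitter below that threshold, and equal visibility of faint movers. She should calculate moving/total per animal, list directional speeds separately, and record both groups without levamisole.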